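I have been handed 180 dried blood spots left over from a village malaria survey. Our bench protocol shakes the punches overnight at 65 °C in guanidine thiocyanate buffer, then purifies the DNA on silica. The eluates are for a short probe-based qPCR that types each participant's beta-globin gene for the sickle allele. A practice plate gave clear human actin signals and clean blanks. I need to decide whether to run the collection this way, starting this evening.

I will keep the overnight protocol and start tonight.

The malaria label on the box did make me pause. Long, hot lysis in this buffer can make scarce Plasmodium falciparum DNA undetectable while human DNA recovery improves. Actin then passes, and an infected person is called negative. For a parasite assay, I would limit lysis to one or two hours and judge it with a low-density parasite spot.

But my target is beta-globin. It is human nuclear DNA, from the same white cells that supply the actin, and the amplicon is short. My control therefore reports on the material I actually want. No genotype depends on recovering parasite DNA, so I have no reason to redevelop an extraction that works.

My plan is the ordinary one.

1. I will punch each card into a labelled tube, punching clean paper between cards to limit carryover. Each batch gets a blank and a spot of known genotype.
2. I will add the buffer in the fume hood, seal the tubes and shake them overnight at 65 °C.
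3. In the morning I will bind the DNA to silica, wash it, dry off the residual wash and elute.
4. I will run the genotyping assay with known AA, AS and SS DNA and a no-template well on every plate.
5. I will call genotypes where the blanks are clean, the controls are correct and the sample falls clearly within a cluster. Weak or ambiguous samples get a fresh extraction, since very little template can make one allele drop out.

I will write the lysis conditions on the eluate box and keep the remaining spots dry. Anyone who later wants to look for parasites should begin from those spots. For the sickle typing, these eluates will do.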